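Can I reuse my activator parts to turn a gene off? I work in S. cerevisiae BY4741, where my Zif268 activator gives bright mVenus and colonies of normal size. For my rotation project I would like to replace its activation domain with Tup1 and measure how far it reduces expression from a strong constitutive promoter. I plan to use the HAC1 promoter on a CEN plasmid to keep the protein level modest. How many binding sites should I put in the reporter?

Use four, but make them tet operators and switch from Zif268 to TetR. With Zif268–Tup1 you may never get a colony big enough to pick, even with HAC1 on a CEN plasmid.

A nine-base site turns up about 90 times by chance in the yeast genome. Your cells put up with an activator landing in such places, but a corepressor there could shut down something essential. That explanation hasn't been confirmed by mapping, and the growth evidence is thin, so plate an empty-vector control alongside whatever you build. TetR recognises a 19-base operator, and its Tup1 fusion lets colonies grow normally.

Put TetR first, then a linker with an SV40 nuclear localisation signal, then Tup1, and keep your HAC1 promoter. Insert the operators into TEF1 and compare that same reporter with and without repressor. Look at single cells, expecting a dark majority and a small brighter group, and check that 50 µM tetracycline brings them all back on.

I wouldn't try recruiting Tup1 through Zif268 and the Mig1 C-terminus instead. Those cells can grow, but they tend to split into repressed and unrepressed populations.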